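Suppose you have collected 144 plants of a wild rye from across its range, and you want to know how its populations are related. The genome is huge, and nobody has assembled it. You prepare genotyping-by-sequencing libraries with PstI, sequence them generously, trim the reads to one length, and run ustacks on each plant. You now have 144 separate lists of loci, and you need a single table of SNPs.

Most of you would reach for cstacks. But it can lose most of the shared tags without any warning, and generous sequencing can make that worse.

So let ustacks do the merging as well. Take every plant's consensus sequences, name each uniquely with its plant's identifier, and put them in one FASTQ file with uniformly high quality scores. Run ustacks with `-m 1 -M 2 -N 4`. Why a depth of one? Because each record is already a whole locus. Keep clusters containing at least 72 different plants.

Now comes the step you must not skip. Compare those tags against each other with blastn, and keep one per group at 98% identity or above. If two alleles stay in your reference, each attracts its own reads, and their SNP disappears. Only then do you align with Bowtie 2 and call with GATK, asking for about eight reads per genotype.

The evidence here is limited to a few plants and older software, so run cstacks too, and check that you recover nearly all its shared tags.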